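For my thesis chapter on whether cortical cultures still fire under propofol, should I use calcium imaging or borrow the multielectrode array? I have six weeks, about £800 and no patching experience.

Borrow the multielectrode array, provided someone can train you and it comes with usable chips. It records spikes directly, needs no patching and lets you follow one culture through baseline, drug and washout. Calcium imaging can miss isolated spikes, so if propofol abolishes bursts but spares sparse firing, you could wrongly conclude that the cells are silent.

Timing is the main constraint. Rodent cortical cultures need about two to three weeks on the array to develop reliable bursting, so plate now, densely, on polyethyleneimine and laminin. Aim for at least six arrays or wells across three staggered preparations, and ask whether the owner has mature cultures to practise on. Spend the money on consumables, since new chips could swallow it.

Let each culture settle for 15 minutes at 37°C with stable pH, then record ten minutes each of baseline, vehicle and roughly 0.3, 1, 3, 10 and 30 µM propofol, followed by washout. The low end is closest to free anaesthetic concentrations. Use pure propofol with DMSO held constant at 0.1% or less, and handle it in glass and PTFE because it disappears into many plastics. Run vehicle-only cultures to measure drift, and finish with 1 µM tetrodotoxin to confirm that the remaining events are real spikes.

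Detect spikes at about five times the noise standard deviation, keeping each threshold fixed throughout. Report firing rate, burst rate and active electrodes relative to baseline, without counting electrodes as independent replicates.

Choose imaging if you can't get cells onto chips within about ten days, or your only mature cultures are already on coverslips. Load 2 to 5 µM Cal-520 AM for 45 minutes, record at 10 to 20 Hz, and describe the result as calcium activity.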